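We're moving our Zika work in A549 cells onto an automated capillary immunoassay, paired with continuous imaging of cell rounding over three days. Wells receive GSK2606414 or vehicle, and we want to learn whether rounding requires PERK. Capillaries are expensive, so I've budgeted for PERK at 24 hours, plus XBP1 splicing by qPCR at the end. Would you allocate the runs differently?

In these infected cells, GSK2606414 tends to weaken IRE1α phosphorylation partially at 48 and 72 hours while sparing it at 24. Your schedule would miss that, because XBP1 splicing, like ATF4, subsides while the sensors are still phosphorylated. Spend capillaries on PERK, phospho-IRE1α and total IRE1α at every time you score rounding, first confirming that you can resolve PERK's shift. Compare IRE1α's phosphorylated-to-total ratio against matched vehicle, with replicates, since existing evidence is modest. Dose adjustment has not uncoupled these effects, so a reduced ratio calls for imaging PERK-depleted cells before assigning the cause.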